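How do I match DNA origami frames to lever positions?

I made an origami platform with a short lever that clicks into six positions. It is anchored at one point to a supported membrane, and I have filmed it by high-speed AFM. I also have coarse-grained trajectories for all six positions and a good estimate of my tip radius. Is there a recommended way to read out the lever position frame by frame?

Best answer: An AFM frame is assembled from lines recorded at different moments, and your platform jiggles between them. Its border ends up serrated, which can outweigh the lever in a whole-image comparison with motionless templates. You can get the wrong position even with the right tip and tight tilt limits.

Put that jiggle into your simulations by giving every rendered row its own small random shift, tilt and twist. Be generous with the amount. Use those images to teach a network both to identify the lever position and to output the undistorted picture. Let it choose the position, and only afterward fit that model's orientation to the cleaned frame.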